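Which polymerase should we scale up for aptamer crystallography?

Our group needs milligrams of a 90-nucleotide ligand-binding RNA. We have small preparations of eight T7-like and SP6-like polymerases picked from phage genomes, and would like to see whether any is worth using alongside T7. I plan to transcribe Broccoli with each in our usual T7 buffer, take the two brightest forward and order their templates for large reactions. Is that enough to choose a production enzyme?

Add a second pH to the screen, and make the final choice on a gel. Some mined enzymes from these families give roughly two to six times more aptamer fluorescence at pH 6.5 than at the usual 7.5. Your plan would understate the signal of any such enzyme. Trying pH 7 would do little to help, because most of the increase has disappeared there.

1. Supply a promoter that each enzyme recognises, as this can matter as much as pH. If its genome has promoter-like motifs, start with their consensus and a few variants.

2. Run every candidate at both pH 6.5 and 7.5, with T7 as a reference. A workable assay transcribes a 240-nucleotide Broccoli aptamer for 4 hours at 37 °C with 10 µM DFHBI-1T. Choose a buffer that holds the intended pH, remembering that Tris buffers poorly below 7.

3. If you want a full curve, go from pH 6 to 9 in half units. Dim reactions at 6 and 7 cannot exclude a bright one between them.

4. Shortlist each enzyme on whichever of its readings is better.

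5. Before ordering for scale-up, transcribe your actual 90-nucleotide RNA side by side at measured pH 6.5 and 7.5. Use a single buffer that spans both values. Bis-Tris propane is one to try, though it may need adjusting. Load equal reaction volumes on a denaturing gel, include your normal T7 reaction, and compare the full-length bands.

The last step matters because crystallography consumes RNA, and the known gain is in fluorescence. It isn't established that the lower pH increases RNA mass, and the buffer or the reporter's response to pH could contribute some of the extra light.

Take the best candidates from the two-pH screen to that gel, then scale up the enzyme and condition that give the most full-length product.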